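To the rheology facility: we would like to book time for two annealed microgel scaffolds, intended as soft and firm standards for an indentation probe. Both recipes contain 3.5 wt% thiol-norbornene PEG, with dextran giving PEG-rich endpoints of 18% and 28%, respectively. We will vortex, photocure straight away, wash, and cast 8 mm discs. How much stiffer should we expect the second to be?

Your labels rely on the compositions of settled phases, yet the particles will be cured before anything settles. Stirring can reduce the contrast between phases, and a fast reaction makes that loss permanent.

In PEG-dextran mixtures this appears to leave gelation capturing something near the overall composition, so your equal PEG loadings should give similar polymer contents. Your second recipe also has more dextran-rich phase per volume of PEG-rich phase. Stiffness tends to fall as that ratio rises, possibly through cross-linker partitioning, so your firm standard could even be the softer one.

We suggest separating the standards by overall PEG, since pellet polymer content rises roughly linearly with it and does not follow the endpoint. Try 2.2% and 5.3% on a single tie-line, well inside the two-phase region. The second then has both more PEG and a lower volume ratio, each of which favours stiffness. Give both the same brief interval before curing, because long standing can raise polymer content. Send us washed, identically packed pellets for thermogravimetry along with the discs, and assign the moduli from our rheology.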